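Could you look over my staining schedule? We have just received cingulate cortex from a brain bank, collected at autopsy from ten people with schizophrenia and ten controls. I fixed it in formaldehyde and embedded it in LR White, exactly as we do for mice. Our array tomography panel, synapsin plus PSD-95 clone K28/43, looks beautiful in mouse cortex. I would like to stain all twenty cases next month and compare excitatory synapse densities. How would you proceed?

In resin sections, one clone can fail almost completely on autopsy cortex while its siblings still label synapses. K28/43 is such a clone, so you could end up comparing background between groups.

Order K28/77 as your first choice, plus K28/74 and K28/37. The evidence for them is slim, so titrate them on serial 70 nm sections from several of your own cases and controls. Pick one whose puncta persist across sections, sit beside synapsin and match an independent PSD-95 antibody. Stain all twenty with it, and confirm any deficit with a second clone.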